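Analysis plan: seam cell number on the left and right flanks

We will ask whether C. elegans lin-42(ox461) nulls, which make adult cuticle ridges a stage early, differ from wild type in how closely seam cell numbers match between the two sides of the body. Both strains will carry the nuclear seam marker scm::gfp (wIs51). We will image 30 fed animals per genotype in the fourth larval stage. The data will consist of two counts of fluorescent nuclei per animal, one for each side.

**Suitability of the strains.** Marker choice matters in this mutant when the outcome is its early ridges, or precocious alae. Those appear at the third molt in essentially all unmarked ox461 animals and in almost none carrying wIs51. Our outcome is cell number, for which wIs51 is suitable in both wild type and this null. It gives the normal count of about 16 per side, as does elt-5::his-24::mCherry (gaIs233), a marker that preserves the frequency of early alae. We will therefore use the proposed strains with no additional control line.

**Collection.**

1. Both genotypes will be hatched in parallel on uncrowded OP50 plates at 20°C.
2. Larvae will be matched by vulval morphology, since equal age does not ensure equal stage in lin-42 mutants.
3. We will acquire a fluorescence stack through the full thickness of each animal, covering head to tail.
4. A scorer unaware of genotype will count the seam nuclei on each flank. An animal will be replaced only if damage or its position prevents a full count, and replacements will be logged.

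**Calculation.** The animal is the unit of analysis. With L and R as its left and right counts, we will calculate mean number, (L + R)/2, and mismatch, |L − R|. The primary outcome is the proportion of animals with any mismatch. We will compare genotypes using a two-sided Fisher's exact test and give the difference in proportions with a 95% confidence interval. The distribution of counts will be plotted for each strain.

**Reporting.** The methods will list complete genotypes, including wIs51. Conclusions will concern seam cell number, because a normal count carries no information about whether early alae formed. The scm::gfp counts will be accepted as measured and used directly for the comparison of the two flanks.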